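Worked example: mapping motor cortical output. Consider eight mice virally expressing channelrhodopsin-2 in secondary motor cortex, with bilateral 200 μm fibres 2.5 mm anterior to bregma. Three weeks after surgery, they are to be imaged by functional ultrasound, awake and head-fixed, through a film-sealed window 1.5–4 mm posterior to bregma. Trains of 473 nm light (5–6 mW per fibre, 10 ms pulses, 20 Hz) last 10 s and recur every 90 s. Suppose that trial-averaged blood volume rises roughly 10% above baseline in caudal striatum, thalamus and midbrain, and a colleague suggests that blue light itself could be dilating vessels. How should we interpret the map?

Your colleague's mechanism is real: blue light can dilate brain vessels without any opsin, and a few milliwatts could do so near a fibre tip. What matters is how much reaches the imaged tissue. Your fibres are 4–6.5 mm in front of the window, and the deep structures are farther still. Blue light is strongly scattered and absorbed in brain, fading over a few hundred micrometres, so it will be weaker by several orders of magnitude at that distance. Heating should also stay local, since the 20% duty cycle gives only about 1 mW per fibre during each train. A direct effect should be strongest at the front of the window and fade backwards regardless of anatomy. It could hardly produce a 10% rise in the midbrain, whereas striatum, thalamus and midbrain are all established targets of secondary motor cortex.

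A more relevant qualification is that the mice are awake. Stimulation may evoke movement or arousal, and light escaping from the connectors could be seen. However, a visual response should favour the visual cortex, lateral geniculate and superficial colliculus, while motion artefacts tend to be abrupt and spread across the image. Neither readily explains a response concentrated in motor targets, although feedback from evoked movement could contribute to it.

I would interpret the map as the haemodynamic response of a downstream network recruited by channelrhodopsin activation of secondary motor cortex. It can include polysynaptic recruitment, so it does not establish that each region receives a direct projection. Opsin-free mice given the same light would document the point, and I would expect them to show no comparable response, but direct dilation by light is not a credible explanation at this separation.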